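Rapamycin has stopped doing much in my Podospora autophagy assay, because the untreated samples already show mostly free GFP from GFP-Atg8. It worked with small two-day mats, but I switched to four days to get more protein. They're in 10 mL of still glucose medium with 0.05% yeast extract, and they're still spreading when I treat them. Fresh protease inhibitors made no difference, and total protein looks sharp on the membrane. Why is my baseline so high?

Your four-day mats are probably already starving. Ten mL of medium with 0.05% yeast extract holds very little nitrogen unless you add another source, and glucose may be running low too. Starvation inhibits TOR, leaving rapamycin little to do. The edge can keep spreading by recycling the older hyphae.

Mat age probably adds to this, since the old center is heavily vacuolated and free GFP resists degradation, so it accumulates over days. Proteolysis during extraction is unlikely given your inhibitor test and sharp bands.

The simplest fix is to return to two days and pool three or four mats per sample. Alternatively, inoculate 30 to 50 mL in a wider vessel with fragmented mycelium, which gives more tissue of a similar young age. Either way, check the timing by comparing spent and uninoculated medium with ninhydrin, which detects amino acids and ammonium, since leftover glucose doesn't show that nitrogen remains. Treating while at least half is left is a reasonable starting point.

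To confirm the cause, compare two-day mats, four-day mats and four-day mats given fresh medium daily from day two, each with rapamycin or vehicle. If feeding restores the low baseline and the response, it was depletion. If not, check that the nitrogen lasted between feeds, then blot the margin and center separately, and use only the margin if it is cleaner. Score free GFP as a fraction of total GFP signal in each lane.

A single feed just before treatment won't clear the existing GFP, so keep the mats fed throughout.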